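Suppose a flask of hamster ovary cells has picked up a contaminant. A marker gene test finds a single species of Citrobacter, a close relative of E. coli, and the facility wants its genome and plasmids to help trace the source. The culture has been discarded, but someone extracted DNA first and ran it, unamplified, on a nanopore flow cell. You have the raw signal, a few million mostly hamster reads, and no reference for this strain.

Pick out the reads that carry Dam methylation before you assemble. E. coli and its close relatives put 6-methyladenine, or 6mA, on a site occurring about every 256 bases. Mammals lack Dam, and you can call the mark from each read's own signal, without a bacterial reference.

Why not just subtract the hamster? Because failing to align doesn't make a read bacterial. Host repeats and poor reads can make up most of the leftovers. They inflate your depth estimate, tangle contigs and can close into circles that resemble plasmids.

So basecall with a 6mA model, keep the MM and ML tags, and set aside hamster-aligned reads as negative controls. Count Dam sites above 0.8 probability as methylated and those below 0.2 as unmethylated. Keep non-host reads with at least three such calls, at least half methylated, and assemble those.

These cutoffs are unvalidated, so confirm that hardly any hamster reads pass. Evidence across species is thin, too. Compare your graph with assemblies of all the leftovers and of an equally large random selection.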